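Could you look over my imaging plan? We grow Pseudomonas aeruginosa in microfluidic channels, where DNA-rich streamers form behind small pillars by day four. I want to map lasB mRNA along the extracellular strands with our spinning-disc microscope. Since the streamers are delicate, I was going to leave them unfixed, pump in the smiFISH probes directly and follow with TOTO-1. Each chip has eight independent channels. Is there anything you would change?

Yes, add a limited DNase I digestion before the probes. Transcripts on those strands are masked by the DNA holding them, so a perfectly preserved streamer may look empty even when it carries plenty of RNA.

Use four channels to compare 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme in Tris buffer with magnesium and calcium. Fill slowly, stop the pump and hold at 37°C for 30 minutes. Rinse at minimal flow, because weakened strands may tear away, then equilibrate, hybridise overnight and stain.

Keep the weakest treatment that gives convincing probe signal along unbroken strands. I would expect 0.05–0.1 mg/mL, but that range comes from static cultures and is not established for chips. Your enzyme-free channel will show how much structure you have sacrificed.

On the next chip, run scrambled probes, fluorescent FLAP alone and a lasB deletion strain at the chosen dose. Left undigested, they would be blank even with poor probes. Finally, interpret gradients cautiously, since thick parts of a streamer may be less thoroughly digested than thin ones.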